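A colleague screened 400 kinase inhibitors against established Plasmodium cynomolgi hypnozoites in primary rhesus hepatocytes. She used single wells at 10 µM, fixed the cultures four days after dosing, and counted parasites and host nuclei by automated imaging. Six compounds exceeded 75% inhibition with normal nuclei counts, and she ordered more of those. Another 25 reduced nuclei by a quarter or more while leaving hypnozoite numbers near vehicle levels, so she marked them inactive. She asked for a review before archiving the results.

The six hits should go forward, but the 25 have not been shown to be inactive. This assay registers a parasite's disappearance, which appears to require a healthy host cell. In P. vivax cultures, counts often fall with increasing dose and then climb again as toxicity begins. A compound that works at 1 µM and harms hepatocytes at 5 µM can thus be missed at 10 µM.

She should relabel every well with roughly 20% or more nuclei loss as unresolved, whatever its parasite count, and rerun those compounds at 1 and 0.1 µM. Any that become active need about twelve threefold dilutions from 50 µM, in duplicate, with nuclei counted again. Points showing both toxicity and rebound should stay on the plot but be omitted from the sigmoid fit. Only reproducible inhibition without nuclei loss supports selectivity, and most will probably fail that test.

The evidence comes from one P. vivax platform, and the mechanism is unproven. Her own curves will show whether P. cynomolgi counts rebound where host damage starts.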